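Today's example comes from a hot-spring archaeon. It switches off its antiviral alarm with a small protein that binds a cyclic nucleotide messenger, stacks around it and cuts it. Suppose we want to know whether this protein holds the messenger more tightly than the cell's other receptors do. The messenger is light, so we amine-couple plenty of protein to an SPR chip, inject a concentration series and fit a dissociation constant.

Before you compare that number with anything, ask how the messenger leaves the chip. It can let go intact, or crowded neighbours can assemble and cut it into products that fall off. The fit counts both as dissociation. Roughly, KD,app = (koff + f × kcat)/kon, where f is the fraction of bound messenger in active stacks. A tight binder has a tiny koff, so even slow cutting can make binding look tens of times weaker. Don't count on the sandwich to tighten it.

So we thin out the protein. Couple six twofold dilutions, from 1 µM to about 30 nM. Over each surface, run the messenger and an analogue that HPLC shows the enzyme cannot cut. Plot fitted KD against immobilised response. Turnover shows as a native KD that falls with density while the analogue's holds steady. Your answer is the native low-density plateau, checked against the analogue. If the signal disappears first, you have an upper bound.

The evidence for this bias is narrow, so measure its size for your own protein.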